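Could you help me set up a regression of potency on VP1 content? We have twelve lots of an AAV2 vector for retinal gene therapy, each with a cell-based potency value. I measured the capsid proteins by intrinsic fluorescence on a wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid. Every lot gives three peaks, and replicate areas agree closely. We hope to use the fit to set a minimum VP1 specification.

Remeasure the lots with the column near 25 °C before fitting anything. In this HILIC separation, heat weakens retention and merges VP1 into VP2. At 60 °C, the apparent VP1:VP2 ratio can roughly halve despite three peaks and close replicates, and your specification would inherit that bias.

Use a shallow gradient, and confirm the better resolution by running one lot at 25, 45 and 60 °C. Divide each area by that protein's tryptophan count, scale the results to total 60, and cross-check by intact mass spectrometry. Then regress potency on the new VP1 values.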